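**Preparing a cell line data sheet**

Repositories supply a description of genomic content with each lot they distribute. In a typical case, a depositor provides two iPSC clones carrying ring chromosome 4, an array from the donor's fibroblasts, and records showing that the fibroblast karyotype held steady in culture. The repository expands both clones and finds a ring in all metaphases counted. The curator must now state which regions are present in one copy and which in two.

Measure copy number in each clone at the passage being frozen, and write the data sheet from that measurement. Ring chromosomes can break and rejoin as iPSCs divide, losing or gaining large segments even when the parental fibroblasts were stable. Banding reveals little about a ring's contents and sees only dividing cells. Combining it with the donor array can thus overstate dosage by as much as one copy over most of the chromosome.

1. **Sample the lot itself.** Bank early, and take DNA and any reference RNA from the same harvest. This step matters most, because a result from another passage or a sister clone may describe a different chromosome.
2. **Array the DNA.** Choose a copy-number platform with SNP probes, and set the result beside the donor profile.
3. **Calculate dosage.** A segment with log2 ratio L has mean copy number C = 2 × 2^L. Use regions of known copy number to calibrate noise and compression. A simple one-copy loss affects a fraction of cells near 2 − C, so 1.2 copies implies about 80%.
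4. **Annotate the segments.** State one or two copies only when the value fits within noise. Report intermediate values as measured, and list gains separately.
5. **Read the genotypes.** Two copies with loss of heterozygosity throughout chromosome 4 indicate that the ring was lost and its normal partner duplicated. Survey the remaining chromosomes, including 12 and 17, for trisomy.
6. **Reconcile with cytogenetics.** Marker chromosomes are a warning of fragmentation, which can also occur without them. The lot's array takes precedence for bulk dosage.

Any lot lacking its own array should be described as provisional, and recipients should retest at the passage they study. Some rings persist for dozens of passages, but too few have been followed to predict which. These precautions concern rings and do not imply similar instability in ordinary deletions on linear chromosomes.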